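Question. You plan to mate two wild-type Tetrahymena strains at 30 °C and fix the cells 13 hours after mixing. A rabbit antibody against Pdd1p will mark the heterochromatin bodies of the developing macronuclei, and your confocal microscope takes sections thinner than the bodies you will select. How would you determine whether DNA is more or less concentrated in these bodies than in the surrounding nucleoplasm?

Model answer. Light from nucleoplasm above and below a body could blur the comparison, but the thin sections largely deal with that.

The harder problem is that brightness must stand for concentration in two different kinds of chromatin. That works only if a given amount of material yields the same signal in both. Where one compartment responds weakly to a label, it can hold more and still look emptier.

Here the habitual label would be DAPI, and these bodies are known to stain poorly with it. One would conclude that they contain little DNA, or have already eliminated it. Yet they stain intensely with an anti-DNA antibody, and in situ hybridization (FISH) shows germline-limited DNA gathering inside them. The evidence is qualitative, but they probably concentrate DNA. Since the reason for the weak staining is unknown, another dye might share the bias.

I would therefore use a mouse antibody that recognizes double-stranded DNA regardless of sequence, titrating antibody and permeabilization until the contrast is stable. DNase should abolish its signal, RNase should not, and omitting it should leave that channel dark. After outlining bodies from Pdd1p alone, I would divide mean body intensity by mean nucleoplasm intensity, subtracting background from each. In identical regions, I expect a ratio above 1 for the antibody and below 1 for DAPI. I would report both as relative staining, supported by parallel FISH for a repeated eliminated element.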